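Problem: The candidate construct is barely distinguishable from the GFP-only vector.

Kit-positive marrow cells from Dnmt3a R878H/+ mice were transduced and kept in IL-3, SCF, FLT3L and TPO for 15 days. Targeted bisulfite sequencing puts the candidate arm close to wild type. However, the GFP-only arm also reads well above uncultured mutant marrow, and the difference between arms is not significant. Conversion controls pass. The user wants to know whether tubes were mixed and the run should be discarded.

Likely cause: A raised control is expected in this genotype and is not by itself evidence of a mix-up. Although R878H is dominant negative, some DNMT3A activity survives. Culture probably sustains enough expression to refill part of the methylation deficit, leaving less for a construct to correct.

Remedy: Keep the run. Select regions by comparing uncultured mutant and wild-type marrow, and call their means M and W. Score the day-15 GFP arm, C, over those regions. Culture accounts for f = (C − M)/(W − M), and the candidate's share of what remains is (candidate − C)/(W − C). Do not substitute M for C to obtain significance, because that inflates rescue.

Next, redo the power calculation with W − C as the largest likely effect. If culture closed half the gap, you need about fourfold the replication, so the present result may simply be inconclusive.

Confirmation: Evidence for this explanation comes from one culture system. Check it by culturing GFP-only Dnmt3a-null cells, which should hardly change. If they rise, inspect coverage of the deleted exons for cells that escaped deletion.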